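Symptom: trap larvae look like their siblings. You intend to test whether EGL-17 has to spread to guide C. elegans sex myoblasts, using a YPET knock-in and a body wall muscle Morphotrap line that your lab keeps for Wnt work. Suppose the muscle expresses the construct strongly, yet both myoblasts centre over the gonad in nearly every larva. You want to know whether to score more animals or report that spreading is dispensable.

A trap's phenotype reports on dispersal only when the trap captures the ligand. Morphotrap in body wall muscle captures Wnt/EGL-20 but does not visibly capture YPET-tagged EGL-17, and the myoblasts migrate normally even though they need EGL-17 to disperse. The cause is unknown and could lie in the fusion rather than the ligand. Scoring more animals will not help.

1. Set the normal phenotype aside. Capture is judged by imaging ligand on the muscle with and without the trap, ideally beside EGL-20, and this pairing shows no visible accumulation.

2. Switch to a receptor sink, which does not rely on the tag. Insert single-copy Pmyo-3>egl-15(5a)::SL2::2x mKate2::PH at a safe harbour. Combine it with endogenous egl-17::mNeonGreen and a sex myoblast marker.

3. Keep the animals well fed at 20°C. Mount them in 0.1 mmol/l levamisole on 3-5% agarose and image within 1 h.

4. Use a sensitive spinning disk microscope, because the endogenous signal is barely above background. Subtract gut autofluorescence as needed. Ligand collects on muscle near the source cells.

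5. Score both myoblasts after migration normally ends, when they should centre over the uterine cells and P6.p. Expect about half to be mispositioned, since depletion is partial.

6. Compare their ligand content with no-sink controls at the same stage and position. Even correctly placed cells contain less, so do not count them as normally exposed.

7. To block dispersal, tether the endogenous ligand using egl-17::mNG::nlg-1TM. This disrupts migration in essentially all sex myoblasts.

8. Control for the modification by expressing the tethered form in muscles that touch the myoblasts of otherwise wild-type animals. There it disrupts migration as free ligand does, showing that it is active.

Stop scoring the Morphotrap line, start the sink and tether crosses, and base the report on those animals.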